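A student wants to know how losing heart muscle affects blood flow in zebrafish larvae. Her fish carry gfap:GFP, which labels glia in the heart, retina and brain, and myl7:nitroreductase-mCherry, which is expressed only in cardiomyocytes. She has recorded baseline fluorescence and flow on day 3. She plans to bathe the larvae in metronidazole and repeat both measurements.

**When would bathing confound a cardiac ablation?** It does so when neural cells also express nitroreductase. Caudal vein injection can then deplete cardiac cells with little retinal change, plausibly because the heart receives the drug first.

**Does that apply here?** It does not. Her glia carry only GFP, and the enzyme is confined to heart muscle.

**How should she proceed?** She should bathe as planned, including vehicle controls and drug-treated siblings lacking nitroreductase. After subtracting background, she calculates cardiac mCherry loss as 1 − treated mean / vehicle mean and compares flow.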